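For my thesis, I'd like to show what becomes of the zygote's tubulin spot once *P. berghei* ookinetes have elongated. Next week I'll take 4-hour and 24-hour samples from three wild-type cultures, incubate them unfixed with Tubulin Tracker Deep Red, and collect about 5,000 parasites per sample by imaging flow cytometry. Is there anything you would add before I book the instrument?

Add a permeabilization step for the 24-hour samples. The dye crosses the mature ookinete's membrane poorly, so you could wrongly conclude that microtubules disappear after the zygote stage. Use lysophosphatidylcholine at 250 µg/mL for 2 minutes, wash it away, and then stain. Some cells will stay dark even so. Not every lab sees the same behavior, so run your first culture both treated and untreated, and skip the step if untreated ookinetes label. Stain the 4-hour cells directly as your positive control, and present the patterns together with the percentage labeled.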